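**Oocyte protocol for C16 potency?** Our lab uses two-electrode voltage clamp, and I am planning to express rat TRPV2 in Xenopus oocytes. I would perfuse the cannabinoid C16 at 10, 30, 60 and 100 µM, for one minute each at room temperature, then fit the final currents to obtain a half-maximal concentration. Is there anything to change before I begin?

**Best answer:** Establish the response time first. In HEK293T cells, preheating greatly boosts rat TRPV2's C16 currents, but at 25 °C they remain well short of a plateau minutes later. Similar behavior in oocytes would make your readings too low and could skew the fit.

Test whether one agonist-free heat ramp enlarges the response while leaving a stable recording. The HEK293T procedure goes to about 60 °C. Keep that step only if it helps. Then give a few oocytes 10 and 100 µM for two to three minutes each at 25 °C, with vehicle controls. If both currents are measurable and flat within a minute, use your schedule. Otherwise, try recording at 42 °C, heating uninjected controls identically.

**Comment:** How much can I count on the heating, and what if it doesn't help?

**Reply:** Preheating plus 42 °C works in HEK293T cells, but oocytes might neither tolerate it nor benefit. Adopt it if you get measurable plateaus on a stable baseline. If you don't, check your compound delivery and report responses at a stated time, at a temperature the oocytes tolerate.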